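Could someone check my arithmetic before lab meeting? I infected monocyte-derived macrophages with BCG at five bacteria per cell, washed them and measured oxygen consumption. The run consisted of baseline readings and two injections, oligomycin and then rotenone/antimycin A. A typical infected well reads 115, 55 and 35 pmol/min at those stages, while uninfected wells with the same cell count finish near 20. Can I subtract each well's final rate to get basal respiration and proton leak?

**Best answer:** Yes, you can. That subtraction becomes unreliable when heavily infected macrophages receive FCCP before rotenone/antimycin A. The combination can drive up non-mitochondrial oxygen consumption, so the final reading overstates the background that was present earlier. Those experiments need matched wells without FCCP. Your cells went straight from oligomycin to the inhibitors, so each well already provides a suitable background.

Use the last baseline reading and the minimum after each injection. For the well you describe, basal respiration is 115 − 35 = 80 pmol/min, and proton leak is 55 − 35 = 20 pmol/min. ATP-linked respiration accounts for the remaining 60. The final rate is well below baseline, and leak lies between zero and basal respiration, as it should.

The higher endpoint in your infected wells is no reason to change the analysis. Infection alone can increase oxygen use outside the mitochondria, and subtracting each well's own value allows for that. Work through the other wells in the same way, normalize to cell number and compare your groups.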